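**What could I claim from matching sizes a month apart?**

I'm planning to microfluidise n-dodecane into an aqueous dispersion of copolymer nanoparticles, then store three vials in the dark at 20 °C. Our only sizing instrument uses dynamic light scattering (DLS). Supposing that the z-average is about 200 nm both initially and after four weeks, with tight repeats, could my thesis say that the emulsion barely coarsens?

**Best answer**

You'd be going from "the average stayed put" to "the droplets stayed put". When all sizes are measured together and reduced to one figure, the second statement doesn't follow, since differently shaped distributions can give that same figure.

Emulsions like yours can grow, broaden or turn bimodal over four weeks with little change in z-average. Why is an open question, and not every flat reading hides growth, but you would risk overstating stability.

So that result alone wouldn't support your sentence. Try to borrow time on an analytical centrifuge, which separates droplets by size, and compare fresh and weekly volume-weighted distributions, especially their widths. Failing that, compare initial and final DLS polydispersities, and report a clear increase as broadening. If z-averages are all you end up with, write that they agreed within repeatability, that they can miss ripening in these emulsions, and that the amount of coarsening is undetermined.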